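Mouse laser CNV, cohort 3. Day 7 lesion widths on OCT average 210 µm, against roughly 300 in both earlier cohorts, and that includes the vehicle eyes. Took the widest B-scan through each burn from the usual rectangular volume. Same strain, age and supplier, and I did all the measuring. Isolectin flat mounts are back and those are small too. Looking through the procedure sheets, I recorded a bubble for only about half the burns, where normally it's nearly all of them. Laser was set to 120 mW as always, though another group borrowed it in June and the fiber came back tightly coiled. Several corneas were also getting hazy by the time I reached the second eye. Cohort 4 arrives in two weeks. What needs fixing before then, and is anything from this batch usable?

Most likely too little laser energy reached Bruch's membrane, and the fiber is the first suspect. Missing bubbles suggest failed rupture, and the small flat mounts confirm it isn't an OCT artifact.

Measure output at the delivery end with a power meter, since the 120 mW setting won't reveal transmission losses. Check the aiming spot, clean and reseat the connectors, and confirm that the other group didn't change the spot size or duration. If output is low or the spot distorted, swap the fiber now rather than raising the power. If a new fiber doesn't help, book a service.

Corneal haze probably contributed. Lubricate both eyes as soon as each mouse is anesthetized, keep it warm, and anesthetize one at a time. Your sheets can separate the causes: poor bubbling in clear first eyes implicates the laser, while failures mainly in second eyes implicate haze.

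Before cohort 4, test two or three mice, aiming for bubbles in nearly every burn. Doing that this week leaves time for day 7 OCT. If it fails, borrow a laser or postpone.

From cohort 3, keep burns with a recorded bubble that meet your usual criteria, excluding masked to treatment. Compare them with this cohort's own vehicle group, using the mouse as the unit. Treat the result as exploratory and don't pool it with earlier cohorts. If even those vehicle lesions are small, repeat the experiment.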